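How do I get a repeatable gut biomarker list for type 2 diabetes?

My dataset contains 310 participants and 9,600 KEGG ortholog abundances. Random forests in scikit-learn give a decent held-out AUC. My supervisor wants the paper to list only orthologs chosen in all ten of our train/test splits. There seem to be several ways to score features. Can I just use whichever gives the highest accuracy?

No, because two scores can tie on accuracy while one gives you a usable list and the other gives you nothing. Correlated orthologs cover for each other in prediction, whereas your supervisor's rule needs the very same ortholog to qualify ten times.

Try the built-in Gini score first, with averaging. It can give more repeatable selections than SHAP. For each training set, take the mean `feature_importances_` of 20 forests, each using its own seed and validation subset. Order the means from largest to smallest and retain those before the knee, the point lying farthest under a straight line from first to last. Allow up to five rounds of refitting and cutting. Start from the highest median AUC, but consult earlier lists if little remains, as easy classification can mask overpruning.

Other people's comparisons are mixed, so tally how often each ortholog survives under Gini and SHAP on your existing splits. Also check that the intersection levels off. Choosing a round by test AUC makes that estimate optimistic, so seek a second cohort.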